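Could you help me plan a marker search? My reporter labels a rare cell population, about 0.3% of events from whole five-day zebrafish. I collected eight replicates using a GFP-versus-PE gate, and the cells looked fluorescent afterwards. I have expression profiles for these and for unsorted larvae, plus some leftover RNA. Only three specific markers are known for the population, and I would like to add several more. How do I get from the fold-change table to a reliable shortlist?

Most people would drop the stress genes and confirm the top hits by qPCR on the leftover RNA. That could simply confirm pancreas. Digestive cells can pass your gate and visual check through autofluorescence or weak reporter activity, in all eight replicates. Their abundant, exclusive transcripts give large ratios, while background flattens those of modestly expressed markers.

Start by writing the tissue of origin beside each leading gene. Treat a run of pancreatic enzymes, or any other unrelated organ's products, as suspected co-sorting, and flag genes that follow it across replicates.

Next, locate your three known markers and let them set your search depth. If they sit around position 200, consider unflagged genes at least that far down. Test candidates across this range by in situ hybridization in intact larvae, and budget for only a minority proving specific.

If the enzymes are enriched, image the viscera for GFP and run nontransgenic siblings through your gate to look for the cause. Removing the viscera should help future sorts, but verify that with enzyme qPCR.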